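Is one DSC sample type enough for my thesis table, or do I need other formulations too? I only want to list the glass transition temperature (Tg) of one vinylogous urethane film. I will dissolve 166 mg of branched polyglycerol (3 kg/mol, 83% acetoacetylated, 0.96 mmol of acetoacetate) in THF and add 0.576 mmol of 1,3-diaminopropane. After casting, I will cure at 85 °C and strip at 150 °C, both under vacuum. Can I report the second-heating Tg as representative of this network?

Best answer: Yes, one formulation is enough. In this polyglycerol, 1,3-diaminopropane lowers Tg when it is fed at 2.4 or more amine groups per acetoacetate, even after the surplus is stripped off. Your 0.576 mmol supplies 1.152 mmol of amine groups for 0.96 mmol of acetoacetate, which is a feed of 1.2. There is no large excess to cause that fall, and this is the feed at which the diamine gives its highest Tg. Make the film as planned and put the second-heating value, measured at 10 °C/min, in your table.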